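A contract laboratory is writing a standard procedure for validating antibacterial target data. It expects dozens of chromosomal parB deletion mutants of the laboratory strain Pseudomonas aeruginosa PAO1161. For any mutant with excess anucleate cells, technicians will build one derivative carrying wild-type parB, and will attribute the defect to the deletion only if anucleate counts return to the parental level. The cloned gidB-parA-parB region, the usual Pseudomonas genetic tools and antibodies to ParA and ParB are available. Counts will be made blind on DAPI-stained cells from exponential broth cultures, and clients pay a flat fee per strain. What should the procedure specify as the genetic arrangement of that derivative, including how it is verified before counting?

Start with what the technician sees, which is the fraction of cells lacking DAPI-stained DNA. The client wants to know whether the deletion raised that fraction. A rescue connects the two only if putting parB back restores normal partitioning, so we should ask how a cell could carry a good copy and still lose chromosomes.

The amount of protein is one way. ParB spreads along DNA near the origin and works in balance with ParA, and an excess can itself disturb segregation. A multicopy plasmid could therefore replace one defect with another. Its copy number also varies, so a normal average on a blot could hide cells with too much and too little. With only one derivative, that failure would wrongly clear the deletion.

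A single copy at a neutral chromosomal site avoids most of this variation, but it separates parB from its usual transcription and translation alongside parA. Losing ParB can also destabilise ParA, and an imperfectly expressed copy might not restore it. Moving the whole cloned region would add second copies of gidB and parA. Tuning expression for dozens of strains fits poorly with a flat fee.

Repairing the original locus avoids these dosage problems. Unrelated mutations remain, so a defect caused by one of them will persist, as it should. Repair does also reverse any effect of the deletion on neighbouring genes, but the stated claim concerns the deletion itself, so that is acceptable. Blind counting and matched exponential cultures already cover observer bias and growth phase.

Specify markerless restoration of wild-type parB at its native locus by allelic exchange in each mutant. Before counting, confirm the repaired region and vector loss by PCR and sequencing, and confirm parental ParA and ParB levels by immunoblotting exponential cultures. I am confident this gives the fairest test from one derivative.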